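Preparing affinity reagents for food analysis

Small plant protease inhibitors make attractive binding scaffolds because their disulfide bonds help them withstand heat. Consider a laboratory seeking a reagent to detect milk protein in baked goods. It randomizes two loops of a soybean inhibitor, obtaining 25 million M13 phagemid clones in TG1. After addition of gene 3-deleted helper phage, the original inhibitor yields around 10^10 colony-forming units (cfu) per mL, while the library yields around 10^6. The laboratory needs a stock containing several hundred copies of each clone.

Growing a larger culture is a poor remedy, since 400 copies per clone would require ten liters. It is more useful to change the producer cell. TG1 bears F pili, through which released phagemids may enter neighboring cells and spread harmful variants. F-negative cells close this route. Because helper phage cannot infect them either, they must carry its genome as a plasmid.

First superinfect parent, library and mixed cultures on a small scale. A mixture yielding far less than its parent fraction predicts indicates suppression by the library. If the poor library yield is confirmed, proceed as follows.

1. Transform F-negative DH5alpha with kanamycin-resistant, gene 3-deleted helper DNA, and make the cells electrocompetent.
2. Grow the TG1 library without helper and purify its plasmids.
3. Electroporate this pool into the helper-carrying cells. With N equally abundant clones, T transformants retain an expected fraction of 1 − exp(−T/N). Here, 75 million retain about 95%.
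4. Allow recovery, then grow overnight at 32°C in a non-baffled flask with 50 µg/mL ampicillin and 70 µg/mL kanamycin.
5. Pellet the cells and titer the supernatant on TG1. Expect 10^10 to 10^11 ampicillin-resistant cfu/mL. Kanamycin-resistant units, representing packaged helper, should be over 1,000-fold fewer.
6. Calculate copies per clone as titer × volume / N. Here, 1 mL supplies 400 to 4,000. Pan from buffered, blocked supernatant, omitting PEG precipitation as a precaution against aggregates.
7. Recover selected phagemids by infecting TG1, purify their DNA, and return to step 3.

Experience with this method covers few scaffolds, and reinfection remains a hypothesis because the strain and helper delivery change together. Sequence the pool before and after packaging to detect losses, and assess folding and display separately. Much larger libraries may be bottlenecked by the additional electroporation and may need concentrating. A library that already yields well by superinfection gives no reason to switch.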